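One cysteine in the activation loop of the enzyme AMPK has an unexpected reach. Replace it, and enzyme made in bacteria also lacks a phosphate that steadies its drug pocket, possibly because oxidation of the cysteine drives self-phosphorylation. A working mutant can then seem deaf to drugs.

Similarly, depleting the trafficking protein Sec22b in immune cells blocks one delivery route, but can also nearly eliminate a class of endosomes, possibly through misrouting. Both support antigen presentation, so the route may get undue credit. In each case, one intervention removes two things.

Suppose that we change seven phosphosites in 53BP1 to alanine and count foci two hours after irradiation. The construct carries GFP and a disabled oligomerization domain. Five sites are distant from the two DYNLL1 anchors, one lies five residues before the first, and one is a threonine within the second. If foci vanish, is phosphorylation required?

These residues may have two jobs, and removing a shared part charges both losses to one account. Phosphorylation corresponds to the delivery route, and DYNLL1 binding to the overlooked endosomes. With oligomerization disabled, foci depend on that binding, so phosphorylation would look more necessary than it is. Unlike AMPK's phosphate, an altered contact cannot simply be restored with a kinase.

DYNLL1 holds about eight residues, although its anchor has only three. Replacing the upstream serine weakens binding, probably directly, and adds to the damage from replacing the threonine. Protect each anchor, at least five preceding residues and a small downstream margin. Change the five distant sites in the main construct, then test the other two singly and together, comparing binding and foci with the parent and an anchor-disabled control.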